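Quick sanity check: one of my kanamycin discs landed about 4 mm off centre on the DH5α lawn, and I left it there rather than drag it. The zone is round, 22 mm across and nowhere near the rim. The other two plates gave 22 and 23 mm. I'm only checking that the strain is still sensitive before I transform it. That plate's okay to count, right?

Yes, count it. The drug diffuses outward from wherever the disc lands, so being 4 mm off centre makes no difference when the zone is round and clear of the rim. Leaving it was the right call, because kanamycin starts entering the agar on contact and dragging the disc would have distorted the zone.

Zones of 22, 22 and 23 mm agree well, and with the standard 30 µg disc they are comfortably in the sensitive range. A strain already carrying a kanamycin resistance plasmid would typically grow right up to the disc, or very nearly.

Go ahead and transform. If you're selecting on kanamycin, use 50 µg/mL and give the cells about an hour in SOC or LB at 37 °C before plating, so they have time to express the resistance gene. Spread some cells with no added DNA on the same batch of plates too. If that control stays blank overnight, you'll know the plates are selecting properly.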